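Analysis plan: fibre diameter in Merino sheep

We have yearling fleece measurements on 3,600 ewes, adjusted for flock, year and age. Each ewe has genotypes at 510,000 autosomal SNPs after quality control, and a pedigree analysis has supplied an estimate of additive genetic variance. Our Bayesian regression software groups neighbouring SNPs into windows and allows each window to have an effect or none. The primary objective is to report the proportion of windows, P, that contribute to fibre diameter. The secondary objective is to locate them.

We will estimate P on a thinned panel and hold it fixed for the full analysis. With SNPs so far in excess of records, direct estimation under a common effect variance can include nearly every window, probably because each has enough markers to fit noise. Chains can agree on this inflated answer. Window-specific variances are no remedy, because a tiny variance mimics exclusion and leaves P near its starting value. Thinning is reasonable because the locations of causal loci do not depend on marker density.

1. We will define W windows of about 1 Mb and retain about 50,000 evenly spaced SNPs.
2. Within an included window containing m SNPs, each SNP will have inclusion probability min(1, k/m), with k = 10.
3. The pilot will use one common effect variance with prior mean Va/(H × P₀ × W × k). Here Va is additive genetic variance, H is mean heterozygosity and P₀ is the starting proportion.
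4. Chains will start at 0.04 and 0.4. Each iteration will draw P from Beta(1 + w, 1 + W − w), where w counts the currently included windows.
5. We will distrust estimates that track their starts or approach one, since even a thinned panel can inflate P when records are few. We will also simulate traits with known P on the ewes' genotypes. If recovery fails, we will thin further or report a range of assumed values.
6. We will fix P at the pilot's posterior mean and fit all 510,000 SNPs in the same windows, using k = 2 and a recalculated variance prior. Window-specific variances are acceptable at this stage.
7. We will repeat that fit at the pilot's credible limits. If we narrow the windows, we will rescale P to keep P × W roughly constant.

Support for this procedure comes from limited simulations that examined the stages separately. Recovery is untested for real traits, rare variants and major genes, and our sampler may behave differently. Our conclusions about architecture will therefore depend on the checks in step 5.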